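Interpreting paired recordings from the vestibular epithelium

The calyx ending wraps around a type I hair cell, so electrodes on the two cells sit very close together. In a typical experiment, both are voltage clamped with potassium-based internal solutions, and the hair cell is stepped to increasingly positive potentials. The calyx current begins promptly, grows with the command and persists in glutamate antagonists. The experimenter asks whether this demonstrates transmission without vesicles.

These observations are insufficient. If the hair cell seal gives way, positive commands drive K+ out of the electrode and onto the calyx. The resulting current is graded and time-locked, has fast and slow components, and needs no glutamate receptors.

The strongest evidence therefore lies in the presynaptic record from those very sweeps. Examine it before leak subtraction, which conceals the failure. Holding voltage divided by holding current should exceed roughly 100 MΩ, whereas 10 MΩ approaches an open pipette. Steps of ±10 mV around −100 mV should produce membrane capacity transients, and larger steps should reveal voltage-gated currents with tails. A failed electrode behaves like a simple resistor.

The calyx provides two supporting tests. Artifactual jumps are equal at onset and offset, while genuine responses from hyperpolarized potentials build gradually and fall abruptly. An evoked time constant within about 10% of the calyx's relaxation after its own +10 mV step also suggests the artifact.

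These thresholds are approximate. Discard failed sweeps, and make no claim of transmission where the presynaptic record is missing.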